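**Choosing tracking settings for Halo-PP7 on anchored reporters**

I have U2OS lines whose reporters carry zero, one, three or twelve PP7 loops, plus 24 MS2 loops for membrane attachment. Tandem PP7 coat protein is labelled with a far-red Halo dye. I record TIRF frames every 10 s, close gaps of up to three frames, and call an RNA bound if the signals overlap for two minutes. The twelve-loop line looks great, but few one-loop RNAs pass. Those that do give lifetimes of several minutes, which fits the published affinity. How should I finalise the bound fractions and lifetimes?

**Best answer**

Reacquire the data, because those lifetimes are very likely chains of different molecules. In cells, this protein sits on one loop for around 3.6 s on average, and others follow it onto the same RNA. Your frames miss most visits, gap closing stitches the rest together, and the two-minute rule throws out working reporters. Twelve loops look stable because their visits overlap.

You need a separate experiment for each number.

**Fraction recruiting**

1. Label with about 100 nM ligand.
2. Record every 2 s for 5 min, exposing protein for 500 ms to blur free molecules and RNA for 300 ms.
3. Accept each RNA that colocalises for 8 s or more at least once.
4. Report fractions for cells with more than 15 RNAs. As a rough guide, expect almost none without loops, half with one, 80% with three and 95% with twelve. These values do not describe time occupied. Some RNAs never bind, possibly because their loops misfold.

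**Lifetime**

1. Use only the one-loop line, and drop the ligand to about 1 nM. Its spots also provide your single-molecule brightness standard.
2. Take 100 ms exposures about every 0.3 s. After a pilot, set the interval to no more than a tenth of the mean dwell.
3. Assign on and off states with gap closing at a minimum.
4. Fit the on times to an exponential, allowing for your shortest detectable event and truncated tracks. Leave out the 8 s rule, which would keep only exp(−8/3.6), or about 11%, of visits.
5. Repeat over a wide range of laser powers. Bleaching would shorten dwell as power rises.
6. Repeat with a loop mutant about tenfold weaker in affinity, which should shorten visits.

If both controls pass and the RNA is still visible, a vanishing spot means the protein left, although a small photophysical contribution remains possible. Do not convert off times into affinity, since they depend on free protein and labelling. Finally, report your own fit, because the 3.6 s benchmark rests on one construct in one cell line.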